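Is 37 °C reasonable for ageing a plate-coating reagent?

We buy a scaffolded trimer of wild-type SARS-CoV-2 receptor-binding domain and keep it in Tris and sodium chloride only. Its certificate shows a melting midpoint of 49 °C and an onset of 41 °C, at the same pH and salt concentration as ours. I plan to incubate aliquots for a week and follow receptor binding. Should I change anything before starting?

Your plan is reasonable, so go ahead at 37 °C.

The time to worry is when the sample contains detergent and the melting value was obtained without it. With 0.75% CHAPS present, this construct's midpoint seems to sit around 37 °C. About half would unfold at your setting, and you would want roughly 25 °C instead.

You have only Tris and salt, matched to the certificate, so its curve applies directly. Your incubator will be 12 °C under the midpoint and 4 °C under the onset. That satisfies the usual rule of starting 10–12 °C below the midpoint while remaining on the folded baseline.

Keep reference aliquots at −70 °C and compare binding on days 0, 1, 3 and 7. A quick drop would suggest trying a lower temperature. Bear in mind that binding measured after cooling also counts any molecules that refolded.

Should you ever add detergent, run a fresh melt beside your present buffer. Reports are limited and mixed, and detergents can raise melting temperatures as well as lower them.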